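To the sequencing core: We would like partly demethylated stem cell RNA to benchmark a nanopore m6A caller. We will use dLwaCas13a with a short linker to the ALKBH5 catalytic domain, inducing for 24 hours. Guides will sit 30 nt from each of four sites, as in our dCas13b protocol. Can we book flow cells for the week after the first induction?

Reply: Your schedule rests on a setting imported from different equipment, and imported settings predict the original's performance. A watering rule for artificial soil can similarly leave earthworms too dry in natural soils whose fine pores retain water more tightly. Your spacing assumes the dCas13b editor's reach, so the sites will probably stay methylated, and you would blame the caller for seeing no change.

With your fusion, each spacer should cover its methylated adenosine, despite ALKBH5's preference for single strands. The data are few, but even a 3-nt gap can fail. Make two or three overlapping 28-nt spacers per site, starting from the reverse complement of −14 to +13. Book once SELECT confirms partial removal.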